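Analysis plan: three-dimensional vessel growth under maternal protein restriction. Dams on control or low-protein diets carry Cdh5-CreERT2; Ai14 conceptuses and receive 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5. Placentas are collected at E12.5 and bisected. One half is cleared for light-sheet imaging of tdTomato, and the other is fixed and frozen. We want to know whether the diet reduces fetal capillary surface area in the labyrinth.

We will segment capillaries from an Endomucin stain, because thresholding tdTomato would also capture maternal blood spaces. Besides endothelium and blood progenitors, this pulse labels sinusoidal trophoblast giant cells and syncytiotrophoblast layer I (SynT-I). The intervening layer, SynT-II, stays unlabeled but may be too thin to resolve by light-sheet imaging.

The frozen halves will be stained for tdTomato, MCT1 (SynT-I) and MCT4 (SynT-II), with Endomucin on adjacent sections, and examined by confocal microscopy. Signal on the maternal side of the MCT4 band will be checked against MCT1 and large giant cell nuclei. MCT4 alone would wrongly suggest that trophoblast is spared.

The primary outcome will be Endomucin-defined vessel surface area divided by labyrinth volume. Labeling efficiency will be reported separately as reporter-positive, marker-positive cells divided by all marker-positive cells, using length for syncytia.

We will apply no fixed correction to tdTomato measurements. Evidence for this pattern is limited and the size of the overestimate is unknown, so we will check trophoblast labeling in both diet groups.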